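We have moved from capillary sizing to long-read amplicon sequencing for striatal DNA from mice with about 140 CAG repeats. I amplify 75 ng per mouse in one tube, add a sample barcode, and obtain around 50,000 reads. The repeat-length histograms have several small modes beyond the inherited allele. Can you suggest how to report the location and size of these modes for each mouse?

Start by making at least three to five independent PCRs from every mouse's DNA, barcoded separately. Extra reads only resample one product, which may descend from far fewer templates than you added, so its modes may shift in another reaction. Evidence is limited, so gauge the scatter with about eight reactions on a few samples.

Normalize each histogram, fit Gaussians and match modes across reactions. Report each mode's detection count and its mean position, height and area with standard deviations. If few recur, give the averaged distribution and expanded fraction.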